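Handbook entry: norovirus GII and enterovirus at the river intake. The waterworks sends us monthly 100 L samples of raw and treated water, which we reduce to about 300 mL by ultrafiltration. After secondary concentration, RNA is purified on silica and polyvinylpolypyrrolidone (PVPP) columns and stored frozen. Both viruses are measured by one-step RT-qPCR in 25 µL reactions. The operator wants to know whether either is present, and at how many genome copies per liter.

Most people would first add bovine serum albumin (BSA) and trust the columns to do the rest. However, enough humic material can remain to hide an RNA virus, and BSA may barely help. The most important change is to include T4 gene 32 protein (gp32), which can bring badly inhibited reactions forward by five cycles or so.

1. Make the mix with gp32 at 25 ng/µL and non-acetylated BSA at 400 ng/µL, both final. For 80 reactions, use 5 µL of 10 mg/mL gp32 and 40 µL of 20 mg/mL BSA, since single-well amounts are too small to pipette. Gp32 coats single-stranded nucleic acids and probably supports reverse transcription.
2. Leave out betaine and GC-rich enhancers, because they can stop RNA targets from amplifying.
3. Start with 5 µL of template. Run standards in the same mix so that the curve applies to the samples.
4. Validate the recipe, because it is unoptimized, rests on little evidence and has not helped in every lab. On one plate, test target RNA spiked into the most inhibitory extracts and into clean water, with no additive, BSA, gp32 and both, at least in triplicate. Clean extracts and inhibitor-tolerant kits may gain less.
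5. Calculate ΔCt as extract threshold cycle minus water threshold cycle, accounting for native virus. Suppression is about (1 + E)^ΔCt, where E is fractional efficiency, so three cycles at E = 1 means eightfold. Adopt the mix with the fewest failures and smallest ΔCt.
6. Check every sample with spikes of both targets, because even clear, treated water can remain inhibitory. A surrogate such as murine norovirus can understate the delay.
7. If ΔCt exceeds about two, dilute or purify further and retest. This comes after additives because tenfold dilution sacrifices about 3.3 cycles.
8. Report any negative that is still inhibited as inconclusive, since it does not show absence.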